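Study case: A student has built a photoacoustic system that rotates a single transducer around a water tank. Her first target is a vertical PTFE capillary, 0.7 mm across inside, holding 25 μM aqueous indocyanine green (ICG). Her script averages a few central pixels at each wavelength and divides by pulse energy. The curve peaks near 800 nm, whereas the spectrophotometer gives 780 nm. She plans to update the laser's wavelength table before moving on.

**Question 1. Does the disagreement justify changing the table?**

No, because an accurate laser could give this curve. ICG in water sticks to PTFE and seems to aggregate there. Wall area per volume is 4/diameter, so a capillary gives bound dye far more influence than a cuvette does. Under conditions like hers, expect a peak roughly 20 nm further red, with the shorter-wavelength band closer to it in height. Dividing by pulse energy cannot undo a change in the absorber.

**Question 2. How can she tell whether the capillary or the instrument is responsible?**

She should prepare copper sulfate and nickel sulfate at the dye's peak absorbance and record all three cuvette spectra, A(λ). As a guide, 100 mM copper sulfate has an optical density near 1 per centimeter at 810 nm. She then scans these and a water blank together, in identical capillaries under comparable light.

Before selecting pixels, she must view the cross-sections. An ICG ring beside solid sulfate discs indicates adsorption, while rings for every absorber suggest detector bandwidth or reconstruction.

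Next she outlines each entire capillary, since central pixels miss bound dye yet may contain blurred wall signal. Subtracting background gives the mean S(λ), from which she calculates P(λ) = S(λ) × A_copper(λ) / S_copper(λ). Copper is forced to agree with its cuvette curve, so nickel is the real test. If nickel's shape agrees and ICG's differs, she should leave the table alone and investigate the sample.

**Question 3. Could she slide the curve back 20 nm and keep it as a reference?**

She could not, since the band heights have changed too. That figure also has narrow support, and aggregation is an inference. She can flush with water and rescan for retained dye, then try another tube material or a serum-like medium. Neither remedy is assured, so she should require a filled image and agreement with that solution's own cuvette spectrum.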